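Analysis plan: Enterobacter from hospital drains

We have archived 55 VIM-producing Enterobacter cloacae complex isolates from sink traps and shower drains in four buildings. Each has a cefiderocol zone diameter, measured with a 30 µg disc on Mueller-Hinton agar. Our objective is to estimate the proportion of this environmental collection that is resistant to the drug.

Most analysts would count small zones as resistant and retest only technically uncertain ones. However, metallo-β-lactamase-producing Enterobacterales can appear falsely resistant even below that range. We will therefore retest every resistant or uncertain isolate by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Prevalence will be the number with minimum inhibitory concentrations above 2 mg/L, subject to current EUCAST breakpoints, divided by 55. Because the evidence comes mainly from NDM-producing Klebsiella, we will tabulate disagreement between the methods for our own isolates and apply no borrowed correction.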